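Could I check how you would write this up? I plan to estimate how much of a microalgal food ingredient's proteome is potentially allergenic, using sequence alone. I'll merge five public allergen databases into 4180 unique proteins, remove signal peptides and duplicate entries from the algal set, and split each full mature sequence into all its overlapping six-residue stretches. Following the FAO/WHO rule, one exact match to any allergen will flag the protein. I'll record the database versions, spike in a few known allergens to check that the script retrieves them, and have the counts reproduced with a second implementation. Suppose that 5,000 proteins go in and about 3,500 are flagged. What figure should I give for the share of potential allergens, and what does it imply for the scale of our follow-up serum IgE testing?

The arithmetic gives 3,500 out of 5,000, or 70%, but first I want to know how many proteins would match by chance.

There are 20^6, or 64 million, possible hexamers. Your 4180 allergens, at roughly 300 residues each, contain over a million, perhaps half a million to a million of them distinct once related sequences are allowed for. Any one query hexamer therefore has roughly a 1% chance of matching, and uneven amino acid usage raises that. A 100-residue protein gets nearly 100 tries, giving about a 60% chance of a hit, while a 300-residue protein reaches about 95%. These are rough figures, but chance alone could readily supply all 3,500 flags.

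The spiked allergens and second implementation would show that the script works, yet they would not reveal this background. Shuffling each algal sequence, keeping its length and composition, would show it, and I would expect most shuffled proteins to be flagged too.

For a useful shortlist, look for more than 35% identity over 80 residues, supported by significant full-length alignments, then prioritise by allergen family, abundance in the ingredient and resistance to digestion. Choose sera from people allergic to the matching sources.

I would write that 70% contained a hexamer match, a rate compatible with chance. This screen gives no usable figure for the share of potential allergens, and the serum IgE work should be sized from the stricter shortlist.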